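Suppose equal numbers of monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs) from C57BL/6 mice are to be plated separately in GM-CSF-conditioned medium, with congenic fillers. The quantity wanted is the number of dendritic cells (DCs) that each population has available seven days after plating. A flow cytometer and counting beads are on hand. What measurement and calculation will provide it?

Let M(t) and G(t) be the live DCs per well descended from MDPs and GMPs at day t. Harvesting a well reads one of these functions at one time.

In this culture system, M peaks within a week and G peaks after the second week. Consequently, G(7) is a bad stand-in for the most that GMPs can yield, and a question about that capacity would require about three weeks of culture.

Here, however, the question itself fixes t at 7. The wanted values are M(7) and G(7), so the slow start of GMPs is part of the answer. A later harvest would measure a different quantity.

Feed with a half change of medium on day 3 or 4, then harvest both sets on day 7. Add beads and gate live CD11c+ MHC II-high cells bearing the progenitors' congenic marker. Then:

DCs per well = DC events × beads added ÷ bead events.

Divide by the progenitors seeded, average the replicates and report both values as output at day 7.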